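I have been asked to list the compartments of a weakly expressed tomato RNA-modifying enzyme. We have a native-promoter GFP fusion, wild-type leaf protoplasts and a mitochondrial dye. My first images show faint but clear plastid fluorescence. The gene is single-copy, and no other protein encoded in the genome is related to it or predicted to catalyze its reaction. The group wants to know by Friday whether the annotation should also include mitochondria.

The usual approach is to image the native-promoter fusion in wild type and list what lights up. Its flaw is that it can miss a compartment when a scarce protein has a more abundant, redundant paralog there, and extra laser power may not help. In that situation I would image the same fusion in the paralog's knockout beside wild type, with a strong-promoter fusion as a second test.

My enzyme is scarce, but its gene is single-copy and nothing else plausibly shares its job. There is no paralog to affect what I see and none to knock out. Wild type is the right background, so I will go ahead as usual.

1. I will transfect several independent protoplast preparations with the native-promoter fusion, keeping some cells from each untransfected.
2. About 24 hours later, I will stain both sets with the mitochondrial dye. Chlorophyll fluorescence will mark the plastids.
3. I will set the GFP background threshold from the dye-only cells, using the same settings as for the transfected cells. This also shows whether dye or chlorophyll leaks into that channel.
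4. I will take one exposure suited to plastids and another suited to faint mitochondrial signal.
5. I will judge overlap in single optical sections, because a projection can place a mitochondrion on top of a plastid that lies at another depth.
6. I will record the fraction of expressing cells with signal in each compartment for every preparation.

If mitochondria reproducibly rise above background, I will list both organelles. Otherwise, I will annotate the enzyme as plastid-localized and state that no mitochondrial signal was detected with the native promoter in wild-type leaf protoplasts.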